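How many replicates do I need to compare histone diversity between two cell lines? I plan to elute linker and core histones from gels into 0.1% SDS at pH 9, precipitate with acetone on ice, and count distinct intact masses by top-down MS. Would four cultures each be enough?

Best answer: You're counting molecular forms after a treatment that could manufacture some, and replication can't average those away. DNA footprinting has a similar trap: a thymine substitute breaks, for unknown reasons, in reactions aimed at other bases, adding bands that pass for real signals.

Your extras will be +98 Da satellites, probably from acetone condensing in base and reacting with protein. They inflate the count, while H1 can vanish altogether. Ice and shorter incubations won't reliably help.

Precipitate with trichloroacetic acid instead, adding one-third volume of 100% (w/v) stock and leaving it on ice for 30 minutes. That keeps H1 and gives a pellet that redissolves. Use cold acetone only for two washes of the acidic pellet, then choose your replicate number from a pilot prepared this way.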